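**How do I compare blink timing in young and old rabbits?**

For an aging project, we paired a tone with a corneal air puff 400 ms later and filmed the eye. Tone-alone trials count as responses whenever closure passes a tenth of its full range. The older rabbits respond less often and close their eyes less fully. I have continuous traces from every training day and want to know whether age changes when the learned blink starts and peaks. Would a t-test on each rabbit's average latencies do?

That test could make weak conditioning look like mistiming. Your cutoff also accepts little lid movements unrelated to the tone. Older rabbits give fewer learned blinks, so these strays weigh more heavily in their averages, usually dragging both latencies toward the center of the scoring window.

Take tone-alone responses with steady baselines and graph size against latency for each age. Look for tall blinks peaking around 400 ms above a low band spread across the window.

The essential change is to put each blink's size in your primary analysis, run once for onset and once for peak:

`latency ~ age_group + amplitude + factor(session) + (1|rabbit) + (1|rabbit:session)`

Don't center amplitude within rabbits or ages, which would leave the age difference unadjusted. The fit is unreliable if the ages share few blink sizes.

Next, repeat the comparison with a cutoff above the low band, chosen with ages concealed. A delay that survives among big, comparable blinks supports altered timing. Also report the fit without amplitude, because aging might truly affect size and timing together.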